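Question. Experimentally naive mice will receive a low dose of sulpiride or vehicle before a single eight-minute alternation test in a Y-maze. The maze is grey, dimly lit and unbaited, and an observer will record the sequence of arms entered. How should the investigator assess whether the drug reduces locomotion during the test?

Model answer. The convenient approach is to take a motor control from the task itself. That can mislead when the task is highly practised. In mice trained to work for signalled rewards, a dopamine antagonist can reduce general activity while sparing collection speed, probably because training makes the cued action resistant.

For that to happen, the control must be a trained response. These mice have never seen the maze, hear no signal and earn nothing. Every arm entry is spontaneous exploration, the very behaviour that a trained response can fail to represent.

The customary measure is therefore suitable. Count an entry when all four paws are inside an arm, total the entries over eight minutes, and compare drug with vehicle.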